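When does a second negative result add almost nothing? Two different drugs against the enzyme calcineurin may barely slow a fungal strain that grows poorly once the enzyme is deleted. Possibly neither drug builds up enough inside that strain. Their success against other strains is no guarantee. Tests with a common prerequisite fail together wherever it goes unmet, however well they work elsewhere.

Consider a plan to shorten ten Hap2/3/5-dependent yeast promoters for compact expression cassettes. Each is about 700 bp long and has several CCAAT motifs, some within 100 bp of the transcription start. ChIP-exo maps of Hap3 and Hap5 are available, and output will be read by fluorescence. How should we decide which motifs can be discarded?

It is tempting to discard those that are blank in both maps, but the maps have a common prerequisite too. The drugs need access to their enzyme, and ChIP needs a complex that can be crosslinked and reached by antibody. Strong peaks elsewhere, like sensitive strains, show only that the reagents work. Around a third of this factor's occupied sites go undetected, often near transcription starts, possibly because initiation proteins get in the way. Trimming by peaks could remove the very site that drives a promoter.

Treat each proximal motif as potentially bound, despite the two negatives. Check other good ChIP data, and retain motifs that gain a peak. UV damage footprinting can test occupancy at the rest without crosslinks or antibodies, but with only ten promoters, go straight to function. Mutate each candidate motif, compare fluorescence with the intact promoter in wild-type and hap2 deletion cells, and keep every motif whose loss reduces Hap-dependent output.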